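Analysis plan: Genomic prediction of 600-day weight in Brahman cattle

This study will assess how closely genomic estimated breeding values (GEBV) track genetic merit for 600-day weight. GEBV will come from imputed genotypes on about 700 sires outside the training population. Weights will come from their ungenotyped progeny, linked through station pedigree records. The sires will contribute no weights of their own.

Data preparation. Sires that fail pedigree matching will be excluded. The relationship matrix will cover at least three ancestral generations wherever records allow. Weights will be pre-adjusted, and contemporary groups containing a single record will be removed.

Model. A bivariate REML analysis will fit a mean for GEBV. For weight it will fit contemporary group, maternal genetic and maternal permanent environmental effects. Both additive variances and their covariance will be estimated.

Residuals. Both residual variances will be estimated, including that of the GEBV. An error-free GEBV has an expected heritability of 1 under a correct pedigree, but beef cattle with imputed genotypes and recorded pedigrees can give estimates as low as roughly 0.4. Constraining the residual to almost zero is therefore unsafe. The residual covariance will be omitted because no animal will have both a GEBV and a weight, leaving just one additional parameter.

Reporting. GEBV heritability will be calculated as its additive variance divided by the sum of its additive and residual variances. The main table will present it alongside the genetic correlation, both with standard errors.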